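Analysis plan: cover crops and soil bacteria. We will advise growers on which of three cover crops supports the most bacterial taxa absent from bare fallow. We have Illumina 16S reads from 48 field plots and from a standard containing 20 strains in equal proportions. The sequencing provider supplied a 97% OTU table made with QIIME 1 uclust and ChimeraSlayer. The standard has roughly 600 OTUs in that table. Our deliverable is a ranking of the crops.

The ranking depends on scarce taxa, so we will settle the OTU table first. We will not raise an abundance threshold until the standard shows 20 OTUs. Its abundant members would survive a threshold that erases many of the soil organisms we need to count.

We will remove PhiX and other non-16S reads before clustering, discard OTUs with one or two reads overall, and provisionally discard those totalling less than 0.00005 × all reads.

If the standard remains several-fold too rich, we will compare segments of its extra sequences with the references to find chimeras, and search the other libraries for sources of contamination. We will then rebuild the whole table with UPARSE. Uclust can leave hundreds of false OTUs, whereas UPARSE usually leaves far fewer. We will confirm recovery of all 20 strains.

With crop labels hidden, we will tabulate each plot's OTUs at thresholds around 0.005%, lowering it if credible, locally abundant taxa disappear. After rarefying to equal depth, we will recommend a crop only if its lead persists across thresholds, since true soil richness is unknown.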